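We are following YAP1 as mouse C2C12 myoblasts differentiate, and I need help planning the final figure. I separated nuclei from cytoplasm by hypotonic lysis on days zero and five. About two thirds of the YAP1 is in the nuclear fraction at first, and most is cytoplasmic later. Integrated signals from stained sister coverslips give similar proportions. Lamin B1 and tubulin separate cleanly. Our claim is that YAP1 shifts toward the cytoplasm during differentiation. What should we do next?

Keep your current preparation. Ordinary fractionation can recover nuclear YAP1 and follow its redistribution, and your sister coverslips show that it is doing so here.

Trouble arises when YAP1 escapes during native lysis, so that cells with bright nuclei give a mostly soluble signal. That mismatch, or an attempt to measure chromatin association through harsh washes, would justify treating intact cells with the reversible crosslinker DSP. Your two readouts agree and your question concerns location, so neither reason applies.

Collect at least three independent differentiations, keeping lysis times constant. Load the same cell equivalents of nuclear and cytoplasmic material, and use exposures within the linear range. For each sample, calculate N/(N + C), where N and C are the nuclear and cytoplasmic YAP1 intensities. Plot the replicates individually beside the marker blots and representative images.

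Recovery is inconsistent across laboratories for reasons nobody has established, so continue staining a coverslip with each repeat. Describe the result as a localization shift, since a nuclear band alone does not demonstrate chromatin binding.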